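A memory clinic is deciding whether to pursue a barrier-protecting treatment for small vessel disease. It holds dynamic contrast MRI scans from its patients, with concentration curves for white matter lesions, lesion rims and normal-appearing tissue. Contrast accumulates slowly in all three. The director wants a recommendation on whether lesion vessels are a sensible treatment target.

**1. Start by modelling leakage with and without plasma volume (vp). How, and why?**

Take the Patlak slope (PS) and intercept (vp) from each region's mean curve, excluding cerebrospinal fluid. Fit `mmrm(PS ~ region + vp + us(region | patient), data = d)`, then omit vp. Present both sets of contrasts with confidence intervals, plus regional vp and its effect. PS combines permeability with vessel surface, so slopes alone could direct treatment at tissue that merely has more vessel wall.

**2. Should the clinic expect higher vp in lesions and rims?**

It should assume neither direction, because laboratories report both. It must compare vp in its own patients and plot PS against it, checking that regions overlap and follow similar linear trends.

**3. If adjustment erases the lesion excess, should the target be dropped?**

That alone would not justify dropping it. Lesions may contain fewer, wider vessels with more plasma per unit surface, so adjusting for volume can mask leakier walls. A surviving excess would support the target without confirming it. A firmer decision needs PS divided by separately estimated surface.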